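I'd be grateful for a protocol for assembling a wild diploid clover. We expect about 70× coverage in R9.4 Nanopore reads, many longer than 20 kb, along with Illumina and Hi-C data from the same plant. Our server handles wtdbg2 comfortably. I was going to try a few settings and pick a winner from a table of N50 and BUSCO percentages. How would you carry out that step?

Your table cannot show whether a losing run contains something the winner lacks. With noisy reads from one aphid, ordinary and homopolymer-compressed seeds can recover different genes and break in different places, so a merge can beat both. That gain isn't established for plants, so check whether your drafts complement each other.

1. Assemble with `-x ont -p 0 -k 17 -L 15000` for ordinary seeds and `-x ont -p 19 -k 0 -L 15000` for compressed seeds, and generate each consensus. Lower `-L` if excluding reads under 15 kb leaves too little coverage. Make a Flye assembly as well, because it may be best without any merging.

2. Run BUSCO with the same lineage set on each draft and compare the results gene by gene. Then align the wtdbg2 drafts. Are genes found only in the weaker run physically missing from the better one, or just undetected? Does the weaker run continue through places where the better one stops? Spend most of your attention here. If it adds neither sequence nor joins, you can discard it.

3. If the runs are complementary, give them to quickmerge with the more complete one as the query. As a first attempt, set `-l` near the other assembly's N50 and use `-ml 10000`.

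4. Put the merge and the best single assembly through the same finishing steps. Three Racon rounds with long reads, three Pilon rounds with Illumina reads, and Purge Haplotigs with cutoffs suited to your coverage make a workable recipe. Compare completeness and contiguity again afterward.

5. Measure duplication with BUSCO and Illumina k-mers. Inspect new joins against long reads or Hi-C, because an incorrect join also improves N50.

Adopt the merge as your clover reference if it is still better after polishing, duplication remains low and its joins are supported. If it fails any of these tests, adopt the best single assembly.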